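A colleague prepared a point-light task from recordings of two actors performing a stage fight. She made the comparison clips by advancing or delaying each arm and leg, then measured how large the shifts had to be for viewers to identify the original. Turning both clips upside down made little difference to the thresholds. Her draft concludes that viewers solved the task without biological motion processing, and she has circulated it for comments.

The conclusion does not follow from these stimuli. Moving a limb as one piece preserves its internal motion, and such foils give similar thresholds across orientations even when viewers see bodies. Plausibly, both clips look human, and inversion degrades them together.

She should rerun the task with the joints of each limb out of step. Both alternatives should contain headless figures with three randomly picked limbs. For each foil, she should select an independent segment of length S, about 1.5 seconds, and draw three offsets between −kS/2 and +kS/2. Each limb receives this same set, newly shuffled over its three joints, and each joint plays at t plus its offset. Separate upright and inverted staircases on k then provide 75 percent thresholds, and the inverted one should be about twice as high.

Her original scheme becomes a matched control if each limb takes one of the three offsets. The schemes should converge when inverted, and a remaining gap would suggest low-level cues or unmatched scrambling. Running both also checks a contrast whose support is still modest.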